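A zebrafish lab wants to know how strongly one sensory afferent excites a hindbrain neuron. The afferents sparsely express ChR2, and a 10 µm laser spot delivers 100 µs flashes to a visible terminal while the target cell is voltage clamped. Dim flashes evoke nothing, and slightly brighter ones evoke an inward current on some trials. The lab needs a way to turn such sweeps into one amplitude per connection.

The usual approach averages successes at 50% failures, but it assumes that every success reflects normal release.

Write the mean success as A = q × k, where q is miniature amplitude and k is the mean number of vesicles per success. An electrode sends a full spike into a resting terminal, so k is independent of stimulus strength. Weak light probably depolarizes the terminal slowly and admits less calcium, making k depend on energy, E = power × duration.

Near threshold, k can approach 1, so A(threshold)/A(plateau) ≈ 1/k(plateau). If normal successes contain two or three vesicles, these late, jittery events give only about 40% of the unitary amplitude.

Therefore, raise E stepwise at each terminal, collecting 80–100 trials per level. Average successes at the lowest E where amplitude and failures have plateaued and timing is tight. Isolation comes from the small spot, so confirm that moving it about one diameter abolishes responses.

The mechanism is inferred and labs' results are mixed, so let your own curves show whether this applies in zebrafish.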